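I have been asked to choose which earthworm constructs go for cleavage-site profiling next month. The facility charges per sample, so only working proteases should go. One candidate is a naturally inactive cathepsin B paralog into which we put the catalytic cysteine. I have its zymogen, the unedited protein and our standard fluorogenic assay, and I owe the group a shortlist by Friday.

Most people would shortlist whatever E-64 silences. That could discard a working enzyme, because this paralog's remaining substitutions may weaken inhibitor and probe binding. It may also digest itself quickly. I will activate both versions identically, sample within the first few minutes and assay immediately. The construct qualifies if cleavage reproducibly rises with processing and concentration while the parent and mock activation stay at background. Gels must confirm protein digestion and a surviving, processed parent. Precedent is thin, so I will measure E-64 sensitivity without requiring it.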